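An antibody against the sugar heparan sulfate should leave certain mutant hamster cells unstained, since they cannot make it. Sometimes, though, part of the culture lights up. Nobody knows where those cells come from, but within weeks they can dominate, and your negative control behaves like its parent.

Now take yeast that grow poorly because an essential gene is split into overlapping halves. A night in rich medium can bring back the intact protein, probably through recombination followed by faster growth of the repaired cells. Both cultures keep their labels while multiplication removes their defining defect.

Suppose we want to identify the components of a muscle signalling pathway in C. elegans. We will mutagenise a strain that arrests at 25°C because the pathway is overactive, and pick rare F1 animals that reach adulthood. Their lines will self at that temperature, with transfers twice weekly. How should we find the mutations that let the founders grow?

Each transfer is another chance for fitter descendants to replace the type we picked. What might they shed? Here you need a fact from genetics: two recessive loss-of-function mutations in one pathway can give a phenotype when both are heterozygous. Let one suppress by itself when homozygous, and let the other be homozygous lethal. Worms with only the first are our repaired yeast. They spread, and we overlook an essential component. That history is plausible rather than proven, and its frequency is unknown.

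In yeast, selecting for both plasmids helps. Keeping our worms warm offers no such assurance, because it selects only for suppression.

So we freeze each founder's first descendants and sequence the earliest unbackcrossed stock against the starting strain. We keep heterozygous calls, essential genes included, however faithfully the later line breeds and however well one gene rescues it. We map, rebuild the candidates, and compare double with single heterozygotes at 25°C, holding any lethal allele over a balancer chromosome.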